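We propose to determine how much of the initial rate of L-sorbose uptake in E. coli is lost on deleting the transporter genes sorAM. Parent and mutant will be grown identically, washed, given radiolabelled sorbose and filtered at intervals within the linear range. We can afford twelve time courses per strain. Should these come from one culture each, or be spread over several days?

Before allocating replicates, I considered whether this is the right mutant, since removing one carrier leaves any overlapping carriers at work. That misleads when the deletion is taken to abolish a whole process. A sorAM mutant can still grow on sorbose, probably through other phosphotransferase systems, so a study of nutritional benefit should delete the reductase gene sorE instead.

Your subject, however, is uptake itself, and you measure it directly. Whatever still enters the mutant is part of the answer, so the transporter deletion is appropriate.

Keep the strains and spread the work over four days, with a fresh culture of each and three time courses per culture. Normalise the slopes to cell protein, average within each day, and report the mutant-to-parent ratio with its uncertainty across the four days.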